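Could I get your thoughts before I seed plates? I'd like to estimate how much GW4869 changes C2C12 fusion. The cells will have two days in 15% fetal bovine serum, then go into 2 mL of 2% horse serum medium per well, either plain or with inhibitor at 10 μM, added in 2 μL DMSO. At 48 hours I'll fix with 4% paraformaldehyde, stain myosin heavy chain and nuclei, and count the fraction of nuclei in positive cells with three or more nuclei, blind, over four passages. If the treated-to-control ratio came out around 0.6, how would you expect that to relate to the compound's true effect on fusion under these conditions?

I'd expect 0.6 to be close to the compound's true effect, so roughly a 40% reduction in fusion index at 48 hours, give or take your scatter between passages.

The one thing I pause over is that the treated wells get DMSO and the plain wells don't, so any solvent effect is folded into the ratio. DMSO can suppress myoblast differentiation, but how much is there? Two microlitres in 2 mL is 0.1%, and marked suppression generally takes something like 1 to 2%, ten or more times higher. At 0.1% for two days, I'd guess at a shift of a few percent at most, far short of 40%. Could it lower fusion indirectly by slowing growth and leaving the cells too sparse? That seems unlikely too, since both groups reach their density before they see any solvent, and they're leaving the cell cycle once they're in 2% horse serum. You could match the controls with 2 μL of DMSO at no real cost, but I wouldn't expect the ratio to move noticeably.

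The readout suits the question as well. Requiring three or more nuclei keeps myosin-positive cells that haven't fused out of the numerator, and blind counting keeps borderline calls even between groups. I'd go ahead and seed, calculate the ratio within each passage, and report the four values with their mean and interval. If controls reach a fusion index of 30%, say, your treated wells would sit near 18%.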